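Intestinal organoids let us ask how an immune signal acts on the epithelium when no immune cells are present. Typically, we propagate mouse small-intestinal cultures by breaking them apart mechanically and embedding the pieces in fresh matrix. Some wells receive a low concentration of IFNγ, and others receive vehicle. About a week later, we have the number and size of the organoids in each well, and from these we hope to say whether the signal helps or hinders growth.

The answer depends heavily on when the signal arrives. It is tempting to include it in the first feed, but passaging is an injury. Within minutes of that injury, as little as 0.25 ng/mL IFNγ lowers the share of fragments that become organoids. Once they have had an hour and a half to recover, it does not. A tolerated dose can therefore look toxic, and a vehicle control, which captures injury alone, cannot cancel the effect.

So begin every well in medium without cytokine, and wait an equal time, at least 90 minutes and conveniently a day. Count what has established, and then treat. Renew the medium after two days and stop after about four, because IFNγ first stimulates proliferation but reduces stem cells by five days. On day 6, read number as survival and establishment, and read area as growth.

We do not know the mechanism, and the timing rests on one laboratory's work, so compare immediate and delayed dosing in your own line, each against vehicle. Otherwise, reserve immediate dosing for questions about acute injury itself.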